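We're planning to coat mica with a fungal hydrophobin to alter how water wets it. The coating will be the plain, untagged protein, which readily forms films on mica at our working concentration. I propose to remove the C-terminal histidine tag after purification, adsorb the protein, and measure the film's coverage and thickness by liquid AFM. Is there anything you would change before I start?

Your preparation suits the question. I would suggest keeping a tag if the bare protein assembled poorly, as happens with the shell protein CcmK1, which after cleavage needs magnesium and much more material and gives flat sheets instead of dishes. Your hydrophobin already forms films unaided, and the untagged film on mica is exactly what you want to characterize.

Confirm complete digestion, adsorb at your normal concentration, and rinse. Measure coverage over several fields and thickness at gaps that expose the mica. Go ahead and cleave it.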